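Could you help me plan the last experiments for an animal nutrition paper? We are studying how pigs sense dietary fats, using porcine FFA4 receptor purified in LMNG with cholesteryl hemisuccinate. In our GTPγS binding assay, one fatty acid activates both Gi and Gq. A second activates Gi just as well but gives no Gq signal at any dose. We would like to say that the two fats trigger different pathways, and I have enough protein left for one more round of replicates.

What stands out is that the missing Gq response has only been sought in detergent. Micelles, even with cholesteryl hemisuccinate, can suppress one ligand's coupling to one G protein and leave the rest untouched. Another identical round cannot reveal that.

Spend your remaining protein on bicelles, starting with 12% DMPC:CHAPSO at 2.8:1. Measure Gi and Gq with each fatty acid against vehicle in those bicelles. If the second fat now activates Gq, report an effect of the environment. Claim different pathways only if the gap survives in lipid and then in cells.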